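Can a sample be taken too late to show what happened? Antibiotics shift the bacterial community in fish-tank water, yet a week after dosing ends it can resemble untreated water, possibly because water changes flush out drugs and bacteria. Any measurement can fail in this way if the system keeps discarding the evidence.

Consider a worked case.

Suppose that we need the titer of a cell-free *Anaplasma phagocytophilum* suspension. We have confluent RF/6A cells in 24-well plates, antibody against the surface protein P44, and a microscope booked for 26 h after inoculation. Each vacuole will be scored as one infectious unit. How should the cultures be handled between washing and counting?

Here too, a long wait separates the event from its measurement, giving turnover time to erase it. Inoculation corresponds to dosing, vacuoles to the altered community, and their emptying to the water changes. Left alone, the cultures will make the suspension seem weaker than it is.

The particular timing has to be known: these vacuoles begin releasing progeny at about 18 h. Despite the secondary vacuoles that this seeds, expect a count roughly fourfold low at 26 h. An ecologist would sample sooner, but here the established remedy is to halt the loss. Add chloramphenicol to 105 µM at 16 h, keep it present, and fix at 24 h, ready for staining and counting a single round of infection.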